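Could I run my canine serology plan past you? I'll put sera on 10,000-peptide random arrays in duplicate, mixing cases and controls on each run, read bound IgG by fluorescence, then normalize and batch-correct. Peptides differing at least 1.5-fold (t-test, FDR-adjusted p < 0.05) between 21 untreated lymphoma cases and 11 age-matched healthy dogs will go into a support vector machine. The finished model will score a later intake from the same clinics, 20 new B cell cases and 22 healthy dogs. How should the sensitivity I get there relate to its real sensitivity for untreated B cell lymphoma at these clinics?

Let's put the numbers side by side. We have 10,000 peptides and 32 training dogs, so a support vector machine could separate them partly by luck. Testing alone would give roughly 500 nominal hits from noise, though the FDR and fold-change filters remove most of those. Any overfitting that remains cannot flatter the later result, because the 42 new dogs played no part in choosing peptides, weights or threshold, and batch correction needs no diagnoses. A poor model will simply score poorly.

Could we draw unusually easy cases? We could, but unusually hard ones are possible too. What runs short is the number of cases, since sensitivity rests on 20 dogs, each worth five percentage points. At a true sensitivity of 85%, the standard error is roughly eight points. That could blur 80% with 90%, but would very rarely make a 50% test look like a 90% one.

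With the new cases sampled before treatment at the same clinics, we should get an approximately unbiased estimate of this model's real sensitivity there, with limited precision. For example, 18 of 20 would mean 90%, with a 95% interval of roughly 70% to 97%. Your plan is sound for that question.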